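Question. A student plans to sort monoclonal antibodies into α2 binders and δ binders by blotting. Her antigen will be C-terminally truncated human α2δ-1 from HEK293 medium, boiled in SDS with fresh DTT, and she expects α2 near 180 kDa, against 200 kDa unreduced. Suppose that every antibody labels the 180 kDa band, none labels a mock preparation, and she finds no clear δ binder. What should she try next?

Model answer. Nonspecific binding would be the usual suspect, but the blank mock preparation argues against it. The weak point is that a band has been given an identity from its position, and everything else is classified against that identity. Position can change with treatment even when composition doesn't, and a misnamed reference passes its error to every result. If her "α2" band still contains δ, then δ binders will label it, be filed as α2 binders, and appear to be missing from the panel.

That is likely here. For reasons not understood, this secreted protein can migrate about 20 kDa lower after reduction although it is mostly uncleaved, so the expected shift doesn't show that δ has gone.

She should test the antigen before screening more antibodies. An established δ-specific antibody, or an antibody to a C-terminal tag, will reveal whether the reduced band retains that end. She should also compare MALDI-TOF masses of desalted samples with and without 10 mM DTT overnight at 4 °C, looking for a loss of about 11 kDa plus glycans. If the C-terminus and the mass both remain, she should sort the panel again using native, membrane-derived α2δ-1, which is normally processed.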